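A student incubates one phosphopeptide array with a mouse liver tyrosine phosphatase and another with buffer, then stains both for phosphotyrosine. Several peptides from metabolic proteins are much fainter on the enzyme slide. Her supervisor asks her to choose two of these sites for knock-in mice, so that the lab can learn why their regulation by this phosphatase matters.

**Can she choose from these scans?**
No. Bound enzyme can block the antibody, so faint spots may still carry phosphate.

**Which slide controls does she need?**
She should test dependence on catalysis with equally concentrated inactive mutant, investigating shared hits as possible trapped substrates. She should also stain for retained enzyme, and urea-strip treated and buffer slides before phosphotyrosine staining. Recovered signal indicates masking.

**What must precede ordering mice?**
HPLC must show dephosphorylated product accumulating from soluble hits and a known substrate, but not from a random non-hit. Confirmed sites then merit testing in cells.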